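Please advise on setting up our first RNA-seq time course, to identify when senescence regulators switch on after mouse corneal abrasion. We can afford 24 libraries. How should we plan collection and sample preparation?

I'd use six groups of four biological replicates: uninjured, 6 hours, 24 hours, and days 2, 4 and 7. That spans early stress, closure and persistence. If lasting senescence matters most, swap day 4 for day 14.

Use mice of one strain and sex, aged 8 to 12 weeks. Under anaesthesia and analgesia, make a 2 mm central abrasion in one eye and confirm its size with fluorescein. Use separate uninjured mice given the same drugs, because fellow eyes can respond. Stagger injuries so that harvests share a time of day.

Collect whole cornea with a consistent margin inside the limbus, since stromal cells may senesce too. Epithelium alone is more sensitive if that is your focus. Snap freeze immediately, bead homogenise in lysis buffer, and use a micro column kit with DNase. Practise on spare corneas first, and pool two or three per library throughout only if yields demand it.

Aim for RIN above 7, balance extraction batches across groups, and prepare stranded poly(A) libraries together, with about 30 million read pairs each. For degraded RNA, use ribosomal depletion throughout.

Fix extra eyes at every time for p21, Ki67 and lamin B1 staining. Wounded skin can make p21 protein from stored mRNA within about 90 minutes, a switch that RNA-seq would miss. This isn't settled and may not hold in cornea, so check by also staining at 2 hours, which costs no libraries. Senescence signatures overlap with inflammation, and Cdkn2a counts are often low and combine p16 with Arf, so save RNA for p16-specific qPCR.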